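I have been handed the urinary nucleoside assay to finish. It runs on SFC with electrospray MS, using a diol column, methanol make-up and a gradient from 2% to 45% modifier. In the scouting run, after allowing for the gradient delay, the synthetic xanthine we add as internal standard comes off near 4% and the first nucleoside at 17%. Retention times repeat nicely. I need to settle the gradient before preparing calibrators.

I will start at about 13% modifier, a few points below what the first nucleoside needs. The stretch from 2% serves only to retain the standard, and it delivers that peak to the source in nearly pure CO2. The spray can pulse there despite the make-up flow, so areas can jump while retention times look perfect. Since I divide by that area, every concentration would inherit the scatter.

Support for raising the start is preliminary and comes from one instrument, so I will check it on ours. I will inject spiked urine six times at 2% and six times at 13%, then compare the relative standard deviations of the standard's raw area, the nucleoside areas and the ratios. Scatter confined to the early peak would point to pulsing.

At 13%, the first nucleosides must stay resolved and the xanthine must clear the solvent front. If it merges with the front, or the ratios are noisier than the raw analyte areas, I will replace it with a labelled nucleoside that elutes among my targets.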